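Ultraviolet testing is meant to reveal which bacteria mutate in response to DNA damage. A customary high dose can hide a response that a low dose reveals, probably because too few cells survive to be counted as mutants.

Soaking gourd seeds in bacteria is meant to deliver a gene-silencing vector. The dense suspension used on leaves silences far fewer seedlings than a dilute one, possibly through stress. Both inherited settings overshoot.

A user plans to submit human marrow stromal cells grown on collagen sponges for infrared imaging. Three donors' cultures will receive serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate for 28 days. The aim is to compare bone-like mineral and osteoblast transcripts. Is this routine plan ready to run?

It too borrows a high setting without trying a lower one, and beyond an optimum, extra input costs useful output. Here phosphate replaces light or bacteria, but overshooting may look like success, since precipitate can be counted as bone.

In monolayers, β-glycerophosphate also releases phosphate unevenly across donors, culture ages and feeds, and free phosphate itself alters marker expression. Experience elsewhere is mixed, and sponges may differ, so we ask for a pilot. Titrate sodium phosphate, pH 7.4, around 3 mM added, beside your usual medium. Wash without phosphate and send acid extracts for colorimetric calcium and phosphate assays. Molar ratios well short of 1.63 indicate probable precipitation that our infrared instrument may miss.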